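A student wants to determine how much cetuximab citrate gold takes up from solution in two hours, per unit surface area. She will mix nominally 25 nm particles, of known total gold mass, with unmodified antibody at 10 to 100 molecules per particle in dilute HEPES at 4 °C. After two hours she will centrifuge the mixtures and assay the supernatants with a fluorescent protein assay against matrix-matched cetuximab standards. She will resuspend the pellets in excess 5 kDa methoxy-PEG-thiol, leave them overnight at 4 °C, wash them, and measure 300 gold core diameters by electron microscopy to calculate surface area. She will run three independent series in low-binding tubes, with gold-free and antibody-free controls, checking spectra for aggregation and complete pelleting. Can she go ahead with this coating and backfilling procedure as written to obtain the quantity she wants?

The quantity she wants is a ratio, and its two parts are measured at different stages. The antibody taken up comes from the supernatant collected after two hours, while the area comes from the gold mass and core diameters. Each possible problem can be tested by asking whether it changes either number.

The backfill looks the most suspicious. Unmodified cetuximab is simply adsorbed, and excess thiol could displace some of it overnight. That would matter if she wanted the loading of the finished particles. However, her supernatant has already been removed when the PEG arrives, so later displacement cannot alter the measured uptake.

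Could the backfill change the area instead? PEG-thiol in the cold is not expected to etch 25 nm cores appreciably, and the organic coat contributes little contrast beside gold in the microscope. Losing some particles during washing is also harmless, because she uses the starting gold mass and needs only a representative sample of sizes. Total area is that mass divided by the density of gold, multiplied by the ratio of summed area to summed volume for the measured cores. Three hundred is ample for a reasonably uniform preparation.

That leaves the supernatant. Antibody lost to tube walls would look like uptake, but low-binding tubes limit this and the gold-free controls measure it. Residual gold could quench fluorescence, and antibody could bridge particles at low coverage, but her spectra check both pelleting and aggregation. Cetuximab standards in the same matrix, together with the antibody-free controls, account for dye response and background.

Finally, the depletion must be large enough to see. A 25 nm sphere has about 2,000 square nanometres of surface, enough for a few tens of antibodies. Offering 10 to 100 should therefore remove a substantial fraction across much of the series, and three independent runs will show the precision. Equilibrium need not be reached, since she has defined uptake at two hours.

We can be confident that this procedure measures what she wants. She can go ahead as written.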